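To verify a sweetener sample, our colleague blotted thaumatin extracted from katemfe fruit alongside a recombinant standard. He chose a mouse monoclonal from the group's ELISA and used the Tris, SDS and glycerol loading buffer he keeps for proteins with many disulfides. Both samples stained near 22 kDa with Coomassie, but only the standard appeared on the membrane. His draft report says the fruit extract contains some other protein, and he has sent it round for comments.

Repeat the blot with the fruit protein both reduced and non-reduced before reporting that. A responsive standard does not prove the conditions suit natural material, and neither ELISA binding nor abundant disulfides warrants dropping reductant. With antibody 1C4, roasted-peanut Ara h 2 can stay invisible until reduced, even though its recombinant counterpart needs no reduction.

Split each sample between SDS buffer alone and the same buffer giving 75 mM DTT after mixing. Hold them at 95 °C for ten minutes, then run 2 µg portions with a gap between treatments. Stain one gel and probe a nitrocellulose transfer of another. Include a polyclonal blot if you can.

Use whichever treatment brings up the fruit protein. An antibody band near 22 kDa after reduction would support thaumatin, though its strength would not measure the amount. If only the stain and polyclonal succeed, suspect poor epitope recognition first.

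The peanut precedent is narrow and may not extend to thaumatin. Certain antibodies depend on unbroken disulfides, which is why you need both lanes.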